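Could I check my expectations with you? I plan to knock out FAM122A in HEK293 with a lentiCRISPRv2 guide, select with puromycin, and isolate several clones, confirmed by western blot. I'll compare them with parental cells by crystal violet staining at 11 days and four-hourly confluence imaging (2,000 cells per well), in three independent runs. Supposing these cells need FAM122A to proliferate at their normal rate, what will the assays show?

The first place you could lose the phenotype is clone isolation, which favours cells that grow well, including those retaining some protein or compensating for its loss. To erase the result, that would have to happen in most of your clones. A gene needed for normal speed, as opposed to survival, should still yield viable knockouts, and your western will exclude most escapers. Keep the small, late colonies and test at early passage.

The knockouts will also have been through transduction, puromycin and cloning, unlike the parental cells. Clonal variation could obscure a slight effect, but is unlikely to hide a substantial one across several clones. Assay without puromycin. Re-expressing guide-resistant FAM122A would establish specificity, since all clones share one guide.

At the readout, HEK293 cells can wash off, so fix them gently before staining. Small wells could also fill before day 11, letting the knockouts catch up: 2,000 cells doubling daily would fill a 96-well surface in roughly five days. The imaging captures the difference before that plateau, and a six-well format leaves much more room for the stain.

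You should see the knockout clones gain confluence more slowly and give less crystal violet staining, with smaller colonies if plated sparsely. As a rough illustration, doubling every 30 hours instead of 24 gives half as many cells by day five and about a fifth by day 11, if space permits. The size of the deficit will vary between clones, but the direction should agree across both assays.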